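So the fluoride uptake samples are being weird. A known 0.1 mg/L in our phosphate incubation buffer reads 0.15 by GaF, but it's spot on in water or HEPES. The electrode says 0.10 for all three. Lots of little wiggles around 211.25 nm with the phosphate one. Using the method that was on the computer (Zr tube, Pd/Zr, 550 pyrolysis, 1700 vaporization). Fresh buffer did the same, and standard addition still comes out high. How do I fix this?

This is almost certainly spectral overlap from phosphate, made worse by vaporizing at 1700 °C. It forms a molecule, possibly PO, with fine structure around the GaF line. That adds signal, so standard addition can't correct it. To confirm, fire fluoride-free buffer with your usual reagents. You should see the same wiggles and roughly 0.05 mg/L apparent fluoride. Your electrode result already argues against contamination.

I'd work through the fixes in this order:

1. Lower vaporization to about 1300 °C. GaF already forms efficiently there, and extra heat strengthens the interfering spectrum. Furnaces differ, so compare a water standard and blank buffer from 1100 to 1500 °C in 50 degree steps, and take the best ratio that still gives a complete GaF peak. Some bias may remain. Leave pyrolysis at 550, since you'd lose fluoride before removing phosphate.

2. If wiggles persist, use least squares background correction. Record a spectrum of clean phosphate with the same program and modifiers, at or somewhat above your buffer concentration. Save it as a correction spectrum, assign it to the GaF method, and reprocess both standards and samples. Check that phosphate with the electrode first, because GaF in the reference causes overcorrection. The gallium reagent can carry fluoride too. If necessary, record it without gallium, and use it only if no carryover GaF peak remains. You may also be able to rescue earlier runs if their spectra were saved.

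3. Tighten the evaluation. Use about three central pixels, and keep baseline points off the wiggles. If they appear later than GaF in the time-resolved view, end the integration earlier.

Then recalibrate and run buffer containing 0, 0.05, 0.10 and 0.20 mg/L. You want the wiggles gone, the blank near zero and recoveries within about 10%. Check a few real incubation samples against the electrode too.

Calibrating in buffer also works, but only if phosphate stays constant, and your uptake system may consume or release it. If the bias persists, use the electrode with TISAB for these samples, since it already reads correctly, or incubate in HEPES if the biology allows.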